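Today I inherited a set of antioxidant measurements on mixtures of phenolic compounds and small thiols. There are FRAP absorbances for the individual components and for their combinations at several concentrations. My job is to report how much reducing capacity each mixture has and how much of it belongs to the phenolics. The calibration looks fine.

I should use CUPRAC for the totals and mask the thiols with mercury(II) for the phenolics. Untreated FRAP answers neither question. Two moles of a weakly responding thiol per mole of phenol can give about twice the expected signal, or almost five times for certain pairs. That is an assay error, and budgeting one or two extra electrons per thiol usually understates it.

I can size the error from the existing data as 100 × (mixture − sum)/sum, provided final concentrations match.

For totals, 2 mL of diluted sample gets 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. I wait 30 minutes and measure at 450 nm.

For phenolics, mercury(II) acetate goes in ahead of the reagent, at about 2.5 moles per mole of thiol for FRAP or 5 for CUPRAC. Its high toxicity means collecting all waste as hazardous. Few pairs have been characterized, so I will require clear solutions, an unaffected blank and masked standards within about 10% of the phenol alone.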